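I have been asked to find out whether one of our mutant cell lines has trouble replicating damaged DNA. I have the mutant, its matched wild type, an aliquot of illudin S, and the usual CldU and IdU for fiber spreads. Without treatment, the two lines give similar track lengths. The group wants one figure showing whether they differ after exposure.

My first question is when the damage will actually be there. Illudin S needs activation, which probably explains why its effect on replication grows for hours after removal. If I add IdU straight away to keep the colors close, I may measure too early and call a defective mutant normal. I would rather give up joined tracks.

So I will record the baseline first, with 30 minutes of 25 µM CldU. After washing, I will treat for an hour at 50 ng/ml, wash again, and **wait three hours in plain medium**. Only then come 30 minutes of 250 µM IdU, cold PBS and harvest.

Forks will start and finish during those four unlabeled hours, so I cannot pair tracks. I will compare the two length distributions, summarized as median IdU over median CldU. Identically timed vehicle samples of both lines should sit near one. Since treated wild type might too, I need a known deficient control, such as PCNA-K164R.

The interval is not a proven optimum. I will try zero, one and three hours, then use the shortest that clearly distinguishes that control from wild type.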